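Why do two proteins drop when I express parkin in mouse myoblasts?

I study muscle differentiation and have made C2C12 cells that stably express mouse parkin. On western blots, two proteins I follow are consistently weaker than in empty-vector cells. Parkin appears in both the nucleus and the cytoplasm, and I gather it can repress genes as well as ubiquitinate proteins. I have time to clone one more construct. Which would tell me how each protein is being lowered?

Best answer: A quick experiment with a catalytic-cysteine mutant could label both proteins as degradation substrates even if neither is one. Mutating that cysteine can disable parkin's transcriptional repression along with its ligase activity, so a band may return under either mechanism. Choosing alanine over serine is no guarantee against this.

Spend your construct on moving intact parkin away from DNA.

1. Fuse a nuclear export signal (NES) to the N terminus of wild-type parkin. Grow this line alongside the empty-vector (EV) and wild-type (WT) lines.
2. Check location by imaging and fractionation, calculating nuclear/(nuclear + cytoplasmic) signal. Expect depletion with some nuclear signal remaining.
3. Measure parkin abundance and titrate WT to match. The fusion can express poorly, which mimics lost function. If one target still falls, that helps show it is active.
4. From normalized bands, calculate each target's retained effect: R = (EV − NES)/(EV − WT). A value near zero supports repression. An intermediate value suggests both mechanisms or incomplete export. A value near or above one means a cytoplasmic mechanism, probably degradation, is sufficient. Export may strengthen degradation, so R is not the share of the WT effect due to it.
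5. Measure both mRNAs in all three lines. The separation has worked if the fusion loses the repression seen with WT. If mRNA falls only with WT but protein falls with both, control is probably dual.
6. Corroborate repression with promoter occupancy and reporters with and without the binding site. Corroborate degradation with co-immunoprecipitation, then ubiquitination or half-life measurements.

This fails if degradation happens in the nucleus, because export then removes both activities. The tag may also alter ligase activity. Support for the approach is narrow, so use steps 2, 3 and 5 to establish that it works in myoblasts.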